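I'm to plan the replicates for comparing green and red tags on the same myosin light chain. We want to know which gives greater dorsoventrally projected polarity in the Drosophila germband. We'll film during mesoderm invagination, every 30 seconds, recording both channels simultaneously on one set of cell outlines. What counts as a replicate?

An axis-based score in moving tissue makes me pause, since a hidden contributor can decide a ranking. Mutual information, for example, ranks unconnected neurons highly when one's firing predicts the other's silence. Here a pull can turn myosin-rich junctions towards the axis and imitate recruitment. Labs report mixed results, so I'd check that if comparing differently deformed embryos.

But it needs a difference in geometry, and both my tags sit on the same junctions at the same instant. Any rotation is shared.

I'll keep the projected score, divide it by each channel's background-subtracted mean junction intensity so that brightness cancels, average over cells, and take one green-minus-red difference per embryo. Embryos are the replicates, and a pilot's spread of paired differences will set their number.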